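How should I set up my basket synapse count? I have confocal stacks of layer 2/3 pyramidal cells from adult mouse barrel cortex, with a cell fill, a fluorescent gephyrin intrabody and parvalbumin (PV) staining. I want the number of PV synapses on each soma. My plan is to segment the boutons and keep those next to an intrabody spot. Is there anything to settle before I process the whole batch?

Around a quarter of genuine inhibitory synapses on these somata have no detectable gephyrin. With confocal intrabody imaging, over half of touching PV boutons can lack it, though some belong to neighbouring cells. Your filter would undercount and select for big terminals. Add VGAT and GABA-A receptor α1 staining, and accept PV/VGAT boutons with receptor sandwiched against your soma. Record the intrabody signal afterwards as a separate property. Not every lab finds the same, so test a few intrabody-negative contacts by array tomography in your own tissue.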